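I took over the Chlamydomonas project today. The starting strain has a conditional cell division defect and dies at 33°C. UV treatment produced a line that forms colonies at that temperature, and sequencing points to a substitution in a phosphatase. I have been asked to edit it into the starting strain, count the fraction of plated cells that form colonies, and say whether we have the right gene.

What would empty plates at 33°C tell me? Very little, since the UV line may rely on additional mutations, and this substitution could help without being enough for survival. I need conditions where a little help counts. I'll step the starting strain down by half degrees until colonies appear, then plate it alongside the edited and UV lines at each step up to 33°C. The window could be narrow, so I won't skip any. If only cooler plates show rescue, I have a partial suppressor. Before ruling it out, I'd also need reversion in the UV line to change nothing.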